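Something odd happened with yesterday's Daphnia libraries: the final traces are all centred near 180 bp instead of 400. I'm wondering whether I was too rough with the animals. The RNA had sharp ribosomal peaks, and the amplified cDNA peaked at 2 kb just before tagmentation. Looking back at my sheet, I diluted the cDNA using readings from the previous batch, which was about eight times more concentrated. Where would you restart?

Restart from the amplified cDNA. Sharp ribosomal peaks and 2 kb cDNA show that your handling of the animals was fine. Using the old readings meant loading about an eighth of the intended input, and too much transposase per molecule cuts the DNA too short.

1. Measure this batch with a fluorometric assay such as Qubit dsDNA HS.
2. Make fresh dilutions to your protocol's input. Standard Nextera XT takes 1 ng in 5 µl, while scaled-down versions often take 100 to 300 pg.
3. Tagment two or three samples with the usual settings (5 minutes at 55 °C for XT), and stop the reaction promptly. Running one at half and double the input as well will bracket the right amount.
4. Amplify and clean up as usual, and process the rest once the traces are back near 400 bp.

If they are still short, check the tagmentation time and enzyme volume, then the bead ratio, since 0.6 to 0.8× should remove most material this small. If the cDNA is used up, remake it from the RNA.

I wouldn't try to rescue yesterday's libraries. Adapters account for roughly 135 bp, leaving inserts of only about 45 bp, and size selection would recover little complexity.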